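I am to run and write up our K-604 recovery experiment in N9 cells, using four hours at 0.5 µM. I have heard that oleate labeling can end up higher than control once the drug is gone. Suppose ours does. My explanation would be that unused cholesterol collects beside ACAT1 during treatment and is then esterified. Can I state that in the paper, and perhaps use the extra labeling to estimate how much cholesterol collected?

I can offer it as the likely explanation, but I can't assert it or calculate from it.

The effect itself is solid. Living N9 cells released from K-604 esterify much more oleate than vehicle cells do. Their enzyme, tested in mixed micelles with excess cholesterol, merely gets back to normal after an hour or so without drug.

My idea fits the fact that this treatment raises cholesterol in mitochondria-associated ER membranes, where ACAT1 is enriched, without changing whole-cell cholesterol. But a rise there doesn't prove that it drives the extra labeling. ACAT1 also accumulates in those membranes and could contribute. Neither the excess over vehicle nor the gap between the assays can therefore be converted into an amount of stored cholesterol.

Fortunately, timing recovery doesn't require the mechanism. I'll wash both groups alike, lyse before washout and at 30, 60 and 120 minutes, and assay in micelles, where the earlier inhibition still registers. I'll report recovery from protein-normalized activity against time-matched vehicle, mention extra substrate as a probable contributor, and drop the cholesterol estimate.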